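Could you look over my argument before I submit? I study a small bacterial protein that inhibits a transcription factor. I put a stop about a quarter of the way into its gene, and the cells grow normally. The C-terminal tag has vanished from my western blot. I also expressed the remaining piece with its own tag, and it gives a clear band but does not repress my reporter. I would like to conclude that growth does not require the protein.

Hold that conclusion, because you have not yet assayed what your mutant makes. Its peptide ends before the tag, so the blot cannot see it. Your tagged piece is a different molecule, and its band proves only that it accumulates. Nine extra residues lengthen a twenty-residue peptide by nearly half and can inactivate an otherwise working inhibitor. This is known from one protein, so you need to check yours directly.

First, list all possible products, including those from downstream in-frame starts, and build an allele that makes none. A stop at codon 2 serves if nothing initiates later, and it barely changes the transcript.

Then do the decisive experiment. Measure the reporter side by side with wild type, your exact nonsense allele with nothing fused to its peptide, the new null and empty vector. From normalized signals, calculate (null − mutant)/(null − wild type). A value near zero supports lost inhibition, while one near or above one means inhibition survives.

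Finally, grow the null. Normal growth supports your conclusion under those conditions. If only the null struggles, test whether the untagged fragment rescues it.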